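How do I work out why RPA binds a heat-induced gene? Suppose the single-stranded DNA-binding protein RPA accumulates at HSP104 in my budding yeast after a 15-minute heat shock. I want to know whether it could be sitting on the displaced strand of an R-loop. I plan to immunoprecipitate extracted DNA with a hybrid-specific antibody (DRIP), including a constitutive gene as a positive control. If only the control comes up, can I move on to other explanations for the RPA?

A DRIP signal comes from hybrids that last through extraction and are captured in measurable amounts. At heat-shocked HSP104, that process gives no induced signal even with a working positive control. Fixing cells and pulling down tagged RNase H1 (R-ChIP) does give one. If hybrids are behind that signal, as seems likely, your plan would discard the R-loop explanation too early.

Prepare strains with tet-off FLAG-tagged yeast RNase H1, a tagged hybrid-binding-deficient version, and empty vector. The mutant matters most, because you are measuring enzyme occupancy. If excess enzyme crosslinks to busy chromatin without hybrids, empty vector will never tell you.

1. Maintain the strains in 5 µg/mL doxycycline, then remove it for 16 hours.
2. Grow at 25 °C to OD600 0.5–0.6 and reserve unshifted samples. Add an equal volume of 49 °C medium to the rest and hold at 37 °C for 15 minutes.
3. Fix 20 OD units for 10 minutes at culture temperature with 1% formaldehyde in 100 mM potassium phosphate, pH 7.5. Quench with 0.27 M glycine.
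4. Lyse, sonicate and spin at 2,500 × g for five minutes. Keep 2% as input and mix the remainder with 25 µL anti-FLAG agarose overnight at 4 °C.
5. Wash, then elute at 65 °C for 10 minutes in 100 µL of 50 mM Tris pH 8, 10 mM EDTA and 1% SDS.
6. Digest with 16 µg proteinase K in 250 mM NaCl for an hour at 42 °C, then 30 minutes at 65 °C. Purify and determine percent input by qPCR.

Measure RPA in cells without the extra enzyme too, since overexpression can weaken R-loop-linked phenotypes. If the heat-induced rise beats those in both control strains, pursue R-loops as an explanation for the RPA, even with a flat DRIP.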